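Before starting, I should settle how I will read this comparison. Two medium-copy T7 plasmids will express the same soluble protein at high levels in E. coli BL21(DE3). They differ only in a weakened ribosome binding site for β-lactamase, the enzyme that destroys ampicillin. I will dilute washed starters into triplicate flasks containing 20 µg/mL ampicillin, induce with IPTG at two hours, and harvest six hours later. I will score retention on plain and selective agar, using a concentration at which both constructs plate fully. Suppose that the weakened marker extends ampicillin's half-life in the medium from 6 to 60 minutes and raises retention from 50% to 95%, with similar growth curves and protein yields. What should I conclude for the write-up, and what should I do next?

The easy reading is that less β-lactamase keeps ampicillin around, so selection lasts through expression. Let's try the numbers. Starting at 20 µg/mL, a 60-minute half-life leaves 5 at induction, 1.25 two hours later and about 0.08 at harvest. From general knowledge, susceptible E. coli need a few µg/mL to be inhibited. Selection would thus fade about an hour into induction, compared with about twenty minutes after inoculation for the original plasmid. Both cultures would spend most of the expression period effectively unselected.

That extra early exposure could still matter, by killing plasmid-free cells whose descendants would otherwise take over. But what else would give 95% against 50%? Poor plating of the weakened marker is excluded by your agar concentration, and would push the result the other way. Enzyme carried over in the starter medium is largely removed by washing.

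The weakened site also means making and exporting less β-lactamase, however. That could ease the strain on induced cells, particularly if T7 transcription reads through into the marker, which depends on your plasmid's layout. Carriers would then survive or compete better, raising measured retention with no help from the antibiotic. Similar growth curves do not exclude this, because turbidity counts plasmid-free cells and carriers that can no longer form colonies. Similar yields do not either, since much of the protein may be made before the populations diverge.

Your single change alters both drug persistence and cellular burden, so this comparison cannot separate them. Removing the drug would. An advantage due to early selection should disappear without ampicillin, whereas one due to burden should remain.

I would write that the weakened marker slowed ampicillin loss and improved retention at harvest without improving yield, leaving the mechanism open. I am confident that those figures do not support selection throughout expression, but unsure which remaining explanation dominates. Next, split each washed starter into flasks with and without ampicillin, scoring retention at inoculation, induction and harvest, and credit the antibiotic only with the part of the advantage that vanishes in its absence.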